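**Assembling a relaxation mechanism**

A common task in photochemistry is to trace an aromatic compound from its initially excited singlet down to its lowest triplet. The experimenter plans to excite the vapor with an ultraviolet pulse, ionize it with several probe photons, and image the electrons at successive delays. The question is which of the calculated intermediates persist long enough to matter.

Record broadband transient absorption at the same pump wavelength before describing any missing stage as too fast to see. Detecting the singlets does not ensure that a photoelectron probe follows everything afterward. Nitrobenzene excited at 267 nm has a step lasting several picoseconds in solution that leaves no trace in gas-phase multiphoton images. One candidate explanation is a triplet that needs more energy to reach its favored cation state. Nobody yet knows whether the discrepancy extends outside the nitroaromatics.

Use a wide window, such as 340–750 nm, and measure in both an alkane and an alcohol. The resulting lifetimes belong to those solvents and should not be assigned to the vapor.

When absorption adds no component, fast decay remains tenable. When bands shift or narrow, begin with a cooling model. When one band decays as another grows at the same rate, both keeping their shapes, favor an undetected intermediate and compute its ionization channels. A higher-energy probe may or may not expose it, so try one only if those channels lie beyond the present probe's range.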